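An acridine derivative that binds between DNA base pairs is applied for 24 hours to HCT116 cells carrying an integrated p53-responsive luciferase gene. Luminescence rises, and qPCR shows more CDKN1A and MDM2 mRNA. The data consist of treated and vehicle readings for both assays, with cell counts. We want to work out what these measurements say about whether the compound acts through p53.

The compound intercalates, and both readouts come from promoters packaged in nucleosomes. Intercalators that evict histones can switch on such promoters without p53.

For either readout, write the signal per cell as T after treatment and V after vehicle. In a simple additive picture,

T − V = P + C,

where P requires p53 and C does not. Luciferase and qPCR each measure only a sum, so both can rise when P is zero.

Isolating C requires removing p53. Treat matched knockout cells across closely spaced doses, confirming protein loss after treatment. Include etoposide, which damages DNA without evicting histones and should work only in wild-type cells, and CBL0137, which should work in both.

If knockout abolishes induction, the response is p53-dependent. Persistent induction establishes C without excluding P. Because knockout can shrink V several hundredfold, report both T/V and T − V, and confirm that readings exceed background.

Evidence for this effect covers few cell lines and varies between laboratories, so use these controls to check it in yours.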